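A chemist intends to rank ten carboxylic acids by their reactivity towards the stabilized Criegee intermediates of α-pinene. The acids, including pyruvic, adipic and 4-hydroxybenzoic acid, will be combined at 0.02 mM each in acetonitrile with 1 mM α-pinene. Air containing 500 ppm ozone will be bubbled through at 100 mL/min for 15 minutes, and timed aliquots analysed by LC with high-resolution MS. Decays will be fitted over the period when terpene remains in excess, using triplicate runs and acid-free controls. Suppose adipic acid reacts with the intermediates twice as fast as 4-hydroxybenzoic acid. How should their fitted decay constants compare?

The fitted decay constant for adipic acid should be about twice that for 4-hydroxybenzoic acid.

Each acid disappears at a rate equal to its bimolecular rate constant multiplied by its own concentration and that of the stabilized Criegee intermediates. While ozone arrives steadily and terpene remains in excess, the intermediate concentration is roughly steady, giving approximately first-order decays. All ten acids share one solution and experience the same intermediate concentration, so it cancels when their decay constants are divided. Even if it drifts, a plot of ln(initial/remaining) for adipic acid against the same quantity for 4-hydroxybenzoic acid should have a slope of about two.

Hydroxyl radicals are worth considering, since α-pinene ozonolysis generates them and they attack aromatic rings quickly. To alter the ratio, however, they would have to reach the acids in appreciable amounts. Acetonitrile reacts slowly with hydroxyl, but at about 19 M it is nearly a million times more concentrated than each acid. Rough rate constants of 10⁶ to 10⁷ M⁻¹ s⁻¹ give a solvent scavenging rate of order 10⁷ to 10⁸ s⁻¹, and the terpene initially adds about 10⁷ s⁻¹. An acid at 0.02 mM captures hydroxyl at only about 10⁵ s⁻¹, even near the diffusion limit. It therefore receives a fraction of a percent of the radicals, whereas carboxylic acids are very efficient traps for Criegee intermediates. That small extra loss would not erase a twofold difference. The excess terpene likewise takes up the ozone, protecting the aromatic acid during the fitted period.

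The decay constants can thus be used directly to rank reactivity per molecule, with adipic acid and 4-hydroxybenzoic acid standing at about 2:1.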